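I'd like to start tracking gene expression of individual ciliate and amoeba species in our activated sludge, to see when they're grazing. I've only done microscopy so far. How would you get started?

I'd sequence poly(A)-selected RNA from the whole sludge and map it to reference transcriptomes made from cells you pick yourself. Public references cover sludge protists poorly, so your microscopy is what will let you assign reads to species. Start with three to five abundant, recognisable ones and a sequencing facility that handles low-input RNA.

For the references, pick five to ten cells per species with a drawn glass pipette. Photograph each, wash it through three drops of filtered effluent, and freeze it individually in the facility's lysis buffer, including a wash-water blank. Ask for Smart-seq2 or similar, at about five million read pairs per cell. Assemble with rnaSPAdes, remove prey and bacterial contigs, and check identities against the PR2 database using the recovered 18S sequences. Small naked amoebae are easier to grow first on non-nutrient agar with E. coli.

For the sludge, spin triplicate 2 mL samples for a minute and freeze the pellets in liquid nitrogen at the tank, because expression shifts quickly without aeration. Extract with a bead-beating soil RNA kit, treat with DNase, and pilot six libraries at about 50 million pairs each. Quantify with Salmon and normalise within each species, so that population growth doesn't look like increased expression. If a species gets too few reads, switch to picked pools of 20 to 50 cells, handled quickly.

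There is no universal grazing gene, so calibrate before running a time series. Compare starved and refed cells of one or two species, with at least three replicates, and look for a set of responding genes. Cathepsins, vacuolar proton pumps and actin regulators are good candidates, though they also respond to starvation.

Alongside every RNA sample, count the protists and measure uptake of fluorescently labelled bacteria over 10 to 20 minutes, bearing in mind that this underestimates floc grazers. If you mainly want to know when each species feeds, try that assay first, since it may answer the question for much less money.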